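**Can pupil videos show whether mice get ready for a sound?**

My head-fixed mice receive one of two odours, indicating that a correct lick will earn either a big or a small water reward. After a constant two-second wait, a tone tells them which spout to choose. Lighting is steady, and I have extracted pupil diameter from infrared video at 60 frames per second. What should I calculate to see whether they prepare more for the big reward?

**Top answer**

Calculate how quickly the pupil is opening around the tone. In people, preparation seems to come just before a predictable target, and diameter catches up later. Average diameter relative to a pre-odour baseline could therefore hide a reward effect, whereas dilation rate follows noradrenergic activity more promptly.

The human starting point is −700 to +300 ms around the target, which ends before the cognitive response to it appears. Support for that window is limited even in humans, so check it in your mice. With both odours combined, find the onset of the last rise before the tone. Use recordings of the tone alone to see how soon it moves the pupil, and end before that. Settle both edges before comparing rewards.

Then clean the traces, average by mouse and odour, and compute Σ(t − mean t)(p − mean p) / Σ(t − mean t)², with t in seconds and p as diameter.

A higher value before big rewards suggests more preparation, provided the rise is roughly linear and nearby windows agree. Look for faster choices too, and retain diameter as a secondary readout. Arousal, running and anticipatory licking can also accompany dilation.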